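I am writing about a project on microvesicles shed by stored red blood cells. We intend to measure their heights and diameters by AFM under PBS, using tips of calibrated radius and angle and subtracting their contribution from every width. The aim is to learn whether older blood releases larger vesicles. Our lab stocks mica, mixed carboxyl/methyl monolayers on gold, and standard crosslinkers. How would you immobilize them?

Most people would first raise tip broadening, but your calibration and subtraction already address it.

I would think harder about comparing sizes after a capture step that may itself depend on size. When pliable bodies adhere, the bigger ones can deform more, and any that break or fail to stick vanish from the distribution. Real differences then shrink.

If older blood does release larger microvesicles, a poor surface could hide exactly that increase. I can only suspect this for your material, because the modest evidence concerns exosomes. With those, the seemingly mild EDC/NHS coupling to a mixed monolayer captures fewer particles and flattens them more than poly-L-lysine/glutaraldehyde mica, probably by hydrophobic contact and direct anchoring. It also cuts volume-equivalent diameter roughly in half, possibly through breakage or biased capture. Correcting for volume won't bring the large particles back.

Begin with freshly cleaved mica and successive 30-minute incubations in 0.01% poly-L-lysine, 0.2% glutaraldehyde and vesicles in amine-free buffer, each followed by thorough PBS rinsing. For about 100 particles per storage age, take height H and corrected diameter D, and plot H/D against (D²H)^(1/3). A downward slope means that larger vesicles flatten more. Check both ages against electron microscopy, and try a different surface if AFM lacks the upper end of the range.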